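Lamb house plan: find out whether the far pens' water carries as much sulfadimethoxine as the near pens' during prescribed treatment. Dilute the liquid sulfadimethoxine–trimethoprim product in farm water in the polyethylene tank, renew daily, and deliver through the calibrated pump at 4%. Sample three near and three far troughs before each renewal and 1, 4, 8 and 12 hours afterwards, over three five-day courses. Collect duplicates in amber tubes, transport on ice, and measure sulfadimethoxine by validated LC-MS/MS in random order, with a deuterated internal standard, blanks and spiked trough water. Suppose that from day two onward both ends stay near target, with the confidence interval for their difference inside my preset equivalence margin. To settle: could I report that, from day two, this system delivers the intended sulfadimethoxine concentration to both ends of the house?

A pump set at 4% means the tank holds roughly twenty-five times the drinking concentration, so my first thought is solubility. Sulfadimethoxine dissolves best in alkaline water, and diluting the product in farm water could lower the pH enough to precipitate it. A calibrated pump would then deliver the right volume of the wrong concentration, and both ends could agree while both were underdosed. However, you compare each end with the target as well as with the other. Substantial settling, degradation or loss to pipework would appear as low or erratic trough values, which your supposed result excludes.

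Could the assay read near target when the water was not? The deuterated standard and spiked trough water address matrix effects and recovery, while blanks address carryover. Amber tubes and ice limit degradation, and any precipitation on chilling would tend to lower the result. Fine suspended drug might be counted alongside dissolved drug, but lambs would swallow that too, and appreciable settling would be unlikely to leave six troughs near target throughout three courses.

I also wonder whether the schedule could miss a shortfall. There is a gap after twelve hours, but the sample before renewal tests the end of each tank's life, and the early samples cover the changeover. A large overnight dip that repeatedly corrected itself before sampling seems unlikely. Slow displacement of untreated water from the far pipes matters mainly on day one, which your statement excludes. Trimethoprim could behave differently, and lambs may drink unequal amounts, but you claim neither delivery of both drugs nor an adequate dose per animal.

The remaining risk of a misleading result looks small to me, so I would go ahead as planned. Given those findings, I would be confident in reporting that, from day two, this system delivered the intended sulfadimethoxine concentration to both ends of the house during the courses tested, with the ends equivalent within your preset margin.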